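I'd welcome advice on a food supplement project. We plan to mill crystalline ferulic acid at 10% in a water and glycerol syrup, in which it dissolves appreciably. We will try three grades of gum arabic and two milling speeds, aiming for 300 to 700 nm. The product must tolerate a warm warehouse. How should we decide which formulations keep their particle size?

Before choosing a sizer, consider that your particles may not all age alike. When only a small fraction changes, the rest can swamp its signal. Gene editors encounter this with plasmids injected into fish embryos, where unedited copies outside the nuclei probably make effective editing look feeble.

Your swamping material would be the remaining nanoparticles. Light scattering could describe them faithfully while overlooking a few large crystals, and you would call a failing syrup stable. Azelaic acid can grow micron-sized needles with acceptable Z-average, polydispersity and zeta potential, and I'd suspect your compound until you have checked.

Make optical microscopy the first test. Look at redispersed, undiluted syrup at 200× and 500× when fresh, then after ten days sealed at room temperature and 40 °C. Drop any formulation with needles longer than 2 µm, and watch the hardest-milled, warmest samples closely, as they may fail first. Confirm your needle-free choice on independently prepared batches.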